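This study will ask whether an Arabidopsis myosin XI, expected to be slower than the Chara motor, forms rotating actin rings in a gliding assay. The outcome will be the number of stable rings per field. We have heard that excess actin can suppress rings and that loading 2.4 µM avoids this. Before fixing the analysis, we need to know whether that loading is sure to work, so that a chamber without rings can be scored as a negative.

Success at 2.4 µM is not assured for this motor. That loading works for the Chara corallina myosin XI motor domain with skeletal muscle actin, giving about 15 filaments/µm² and rings in around ten minutes. In that system, several times more actin promotes streams and leaves fewer rings, which take two to three times as long. Even there, the best density may be below 15.

We will therefore analyse three loadings, 1, 2.4 and 7 µM, with the myosin preparation and perfusion held constant. For each chamber, we will report surface density as labelled filaments per unit area divided by the labelled fraction.

Rings that rotate without drifting will be counted across several fields 10, 25 and 45 minutes after ATP addition. Because we expect a slow motor, observation will continue to at least 90 minutes.

An absence of rings at all loadings will prompt a fresh check of single-filament curvature with dilute actin. No single chamber will count as a negative, and the main experiment will move towards the loading that yields the most rings.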